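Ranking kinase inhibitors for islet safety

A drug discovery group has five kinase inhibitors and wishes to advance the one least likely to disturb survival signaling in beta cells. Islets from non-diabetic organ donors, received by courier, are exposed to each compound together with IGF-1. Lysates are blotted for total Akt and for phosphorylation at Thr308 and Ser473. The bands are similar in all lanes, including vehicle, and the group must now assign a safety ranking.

No ranking is possible until there is a response to inhibit. Shipped human islets often resist IGF-1, whatever the donor's health, partly because persistent mTOR/S6K1 activity disables IRS proteins. The block is downstream of the receptor, so extra ligand is unlikely to help.

Restore the response by damping mTOR during stimulation. After overnight recovery in CMRL-1066 with 10% serum and about 5 mM glucose, place 150 islets in 1 mL per condition. Give vehicle, 100 ng/mL IGF-1, the insulin sensitizer MSDC-0160, or both agents for 90 minutes at 37°C. Try 10, 20 and 50 µM sensitizer, retaining the lowest dose that clearly raises both sites. Wash cold, sonicate with phosphatase and protease inhibitors, and express phospho-Akt/total Akt relative to each donor's vehicle. The combination should exceed vehicle and IGF-1 alone, while phospho-S6/total S6 falls. Then rank the five compounds by how much of this restored response they remove.

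Findings differ among laboratories, so verify the rescue locally. Include a brief IGF-1 pulse after starvation, which suffices if it works reproducibly.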